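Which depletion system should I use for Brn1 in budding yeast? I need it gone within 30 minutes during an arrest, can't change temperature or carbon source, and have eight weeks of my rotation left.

Use AID2, with integrated OsTIR1(F74G) under the ADH1 promoter and a C-terminal mini-AID plus epitope tag on endogenous Brn1. It has little basal degradation and usually clears targets within 30 minutes. Once cells are arrested, add 1 µM 5-Ph-IAA, going to 5 µM if needed.

Order the ligand today and borrow a TIR1(F74G) strain, so construction takes about two weeks. Check for normal growth without ligand and death with it, then blot at 0, 15, 30 and 60 minutes in your actual arrest.

If a neighbouring lab has a validated classic Brn1-AID strain, take that and use 500 µM IAA, since it saves you weeks. Check that its receptor is plain TIR1, as a Skp1-TIR1 fusion can be too slow in budding yeast for your 30 minutes. Your fallback is anchor-away with 1 µg/ml rapamycin, which needs its own strain background and removes Brn1 from the nucleus without destroying it.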